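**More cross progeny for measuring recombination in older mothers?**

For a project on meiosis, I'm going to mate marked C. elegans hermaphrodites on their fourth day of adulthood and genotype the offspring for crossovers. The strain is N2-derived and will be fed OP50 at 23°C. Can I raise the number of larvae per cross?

**Best answer:** Try 25 µM FUdR during the 48 to 72 hours following egg preparation, then wash onto drug-free lawns and add Day 1 males on adult Day 4. Avoiding this hatching blocker seems sensible, but pulsed N2 mothers outproduce those given only males.

Compare viable broods from individual treated and untreated mothers of your strain, fed and transferred alike. Effects on offspring haven't been ruled out, and FUdR disturbs DNA synthesis, so compare crossover frequencies too. Use the pulse only if you need the larvae, the gain is clear, and those frequencies agree.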